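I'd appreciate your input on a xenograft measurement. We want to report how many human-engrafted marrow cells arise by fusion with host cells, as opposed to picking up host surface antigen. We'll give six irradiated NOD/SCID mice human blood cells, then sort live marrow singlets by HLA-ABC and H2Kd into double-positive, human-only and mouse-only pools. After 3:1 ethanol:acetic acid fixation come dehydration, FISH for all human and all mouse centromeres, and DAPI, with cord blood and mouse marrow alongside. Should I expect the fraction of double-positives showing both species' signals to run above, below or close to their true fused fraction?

Pan-centromeric probes bind satellite repeats present in many copies on nearly every chromosome, and the human and mouse repeats differ enough to be distinguished cleanly. Fusion brings two whole genomes together, so a fused cell starts with about 46 human and 40 mouse centromeres, visible in interphase as multiple spots or clusters. A human cell that has only acquired H2Kd protein has no mouse centromeres.

Could a hybrid keep the H2Kd gene on a human chromosome and escape detection? The probes would indeed miss that fragment. However, the cell would have to translocate that particular region, keep expressing it, and lose essentially every mouse chromosome, since any remaining centromeres would still give it away. Hybrids do shed chromosomes over successive divisions, but human-mouse hybrids usually shed the human ones, and these cells have also been sorted for retaining HLA. That sequence would have to be common among your hybrids to shift the estimate, and there is no reason to expect it to be.

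Expect the dual-signal fraction to be close to the true fused fraction. Score intact individual cells, using DAPI to exclude overlapping neighbours. The cord blood and mouse marrow will establish probe efficiency and specificity, and the single-positive pools will give the background rate of apparent dual signals. Report the fraction for each mouse, and count double-positives with only human centromeres as having acquired host antigen.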